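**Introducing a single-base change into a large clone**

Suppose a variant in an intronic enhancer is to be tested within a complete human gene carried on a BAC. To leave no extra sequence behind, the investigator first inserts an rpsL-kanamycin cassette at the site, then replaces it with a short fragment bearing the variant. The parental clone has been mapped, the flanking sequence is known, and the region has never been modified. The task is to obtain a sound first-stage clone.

A sequence absent from the finished product can still prevent its construction. The intermediate has to replicate in E. coli, and its stability can depend on which way the cassette faces, even though the cassette supplies its own promoter. Human transthyretin, for example, requires the cassette to oppose the gene. Because the evidence stops at that locus, untested sites call for both orientations.

Take 50 sense-strand bases on each side of the site as U and D, and read the cassette from promoter to kanamycin end. For the opposite orientation, join U to the reverse complement of the cassette's last 24 bases, and join the reverse complement of D to its first 24. Exchange these 24-base segments to obtain the other primer pair.

Recombineer both products separately, and verify junctions by PCR and structure by pulsed-field digest. Retransform a fresh streptomycin-resistant host, selecting for backbone and cassette. Keep whichever version retains its digest and streptomycin sensitivity after regrowth. Finally, restore recombineering functions, introduce the variant under streptomycin selection, retransform, digest and sequence.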